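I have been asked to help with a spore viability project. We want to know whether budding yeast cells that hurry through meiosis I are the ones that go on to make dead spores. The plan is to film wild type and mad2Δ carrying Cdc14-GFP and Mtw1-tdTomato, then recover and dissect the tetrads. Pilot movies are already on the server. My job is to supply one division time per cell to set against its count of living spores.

What should stop my clock? Cdc14 leaving the nucleolus is tempting, but in mad2Δ, as in mad1Δ, that often happens before the kinetochores have even split. I would label cells as hurried when they had yet to reach metaphase I. Bulk Rec8 loss still tracks anaphase I in mad2Δ, so I need Rec8-GFP in place of Cdc14-GFP in both strains.

One number per cell will not do either. The mutant takes longer to reach metaphase and then spends less time there, so a sum could conceal the very haste we care about.

I will mark kinetochore reclustering (t0), splitting into two clusters (t1), and the first frame of abrupt, lasting Rec8 loss (t2), ignoring the pericentromeric remnant. New pilots of each genotype will let me check that loss against poleward separation and fix one threshold. Then I can compare viability with t1 − t0 and t2 − t1 individually, listing the total too.

I will also request mad3Δ, which shortens metaphase with events in their normal order, though it has its own chromosome attachment defect.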